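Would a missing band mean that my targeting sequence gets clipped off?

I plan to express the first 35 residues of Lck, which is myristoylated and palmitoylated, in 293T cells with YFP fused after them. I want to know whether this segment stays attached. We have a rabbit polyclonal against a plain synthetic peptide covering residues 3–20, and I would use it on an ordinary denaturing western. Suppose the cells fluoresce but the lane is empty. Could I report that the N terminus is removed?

You could end up reporting cleavage of an intact protein. A serum against an unmodified N-terminal peptide can detect the unacylated form and miss the acylated one, even with a polyclonal, a denaturing gel and an immunogen that omits Gly2. Myristate is held by an amide bond that survives SDS-PAGE.

Gly2-dependent acylation blocks recognition of short Plasmodium calpain fragments fused to YFP by one rabbit serum, including in 293T cells. Your serum may behave differently, but treat it as at risk and measure total protein through the YFP.

1. Express the wild-type fusion and a nonmyristoylatable G2A version in parallel.
2. Lyse in RIPA with 5 mM EDTA and protease inhibitors. Run SDS-PAGE, transfer to nitrocellulose and block with 5% milk.
3. Probe with rabbit anti-GFP, starting at 1:5,000. This step matters most, because it reveals the forms that the serum misses.
4. Strip and reprobe with your serum, starting at 1:250.
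5. Divide the serum signal by the tag signal for each fusion band. A clearly lower ratio for wild type than for G2A means that the serum undercounts wild type.
6. Confirm acylation independently. Label overnight with 250 μCi of tritiated myristic or palmitic acid (30 Ci/mmol) in medium with 0.5% serum. Immunoprecipitate through the tag, then run SDS-PAGE and fluorography, using non-reducing sample buffer for palmitate. Include single and combined mutants of the nearby cysteines, since removing one site can leave another labeled.

G2A often removes nearby palmitate along with myristate, and either lipid could be responsible for the block, so don't use the serum as a specific myristoylation assay.

If your serum is affected, expect anti-GFP bands in both lanes and a strong serum band only for G2A. Myristate label in the wild-type fusion then shows that molecules with their N terminus attached are present. Quantify the fusion with anti-GFP, and make no cleavage claim from the empty lane.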